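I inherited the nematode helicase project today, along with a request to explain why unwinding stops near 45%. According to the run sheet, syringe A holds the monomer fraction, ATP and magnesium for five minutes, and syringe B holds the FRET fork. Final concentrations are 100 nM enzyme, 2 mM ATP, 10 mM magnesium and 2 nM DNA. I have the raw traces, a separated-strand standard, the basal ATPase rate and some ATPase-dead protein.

A low plateau can be misleading when a helicase is equilibrated with DNA and only then given ATP. Here the enzyme already spends five minutes with ATP and magnesium before it sees the fork, so that explanation is out. I will go on with ordinary troubleshooting.

First I will check the normalization against the separated-strand standard and make sure the dead mutant gives no unwinding signal. Then I will fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], keeping just one term if that suffices. The rates and summed amplitudes will be my baseline.

Reannealing is my leading suspect, because the strands are free to pair again. I will mix the separate strands at assay concentration and see whether they pair on the timescale of my traces. If so, I will titrate in an unlabeled capture strand, bearing in mind that it may also soak up enzyme.

Next comes inactivation. I will add fresh helicase at the plateau in a cuvette and also vary the length of the incubation. Renewed unwinding, together with poorer yields after longer waits, would suggest that the protein is decaying, provided ATP remains.

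To check that, I will calculate basal kcat × enzyme concentration × time, using the concentration in syringe A, and compare it with the ATP in that syringe. DNA can accelerate hydrolysis, so I will also try a modest ATP supplement at the plateau. I will keep magnesium in excess, since more ATP can reduce activity.

If none of these accounts for the shortfall, I will vary the 3′ and 5′ tails. I will also assess single binding events separately, starting preformed complexes with ATP plus a single-stranded trap.

My report will give the plateau as a multiple-turnover yield on this fork, in a reaction started with DNA.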